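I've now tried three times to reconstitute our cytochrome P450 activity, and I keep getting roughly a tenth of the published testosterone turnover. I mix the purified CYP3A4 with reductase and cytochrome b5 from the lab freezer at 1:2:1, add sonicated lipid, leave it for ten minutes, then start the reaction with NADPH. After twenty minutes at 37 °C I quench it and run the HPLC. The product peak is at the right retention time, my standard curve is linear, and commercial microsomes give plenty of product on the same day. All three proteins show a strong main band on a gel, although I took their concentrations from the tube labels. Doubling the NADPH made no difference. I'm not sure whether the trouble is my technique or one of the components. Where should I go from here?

I'd suspect the amount of active protein first, especially the reductase. Your microsomes largely clear the NADPH and HPLC, but gels and labels cannot tell you how much protein retains its haem or flavin.

Measure P450 by reduced CO difference spectrum (91 per mM per cm, 450 minus 490 nm), where a large 420 nm peak indicates inactive enzyme. Assay the reductase by cytochrome c reduction at 550 nm, expecting roughly 40 to 60 µmol/min/mg. Compare its size with a good batch too, because reductase that has lost its roughly 6 kDa anchor still reduces cytochrome c but barely supports P450. Check the b5 Soret peak at 413 nm, then recalculate your ratios.

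The next suspect is reconstitution, as CYP3A4 often performs poorly in DLPC alone. Try equal weights of DLPC, DOPC and phosphatidylserine at about 20 µg/ml total, with 0.25 mM cholate, 3 mM glutathione and 30 mM magnesium chloride in 50 mM HEPES, pH 7.4. Premix the proteins at micromolar concentrations with lipid and cholate before diluting. Use 200 µM testosterone with no more than 1% methanol, and sample at 2, 5, 10 and 20 minutes, since early inactivation would lower your apparent rate.

Run that alongside your current recipe, each with old and fresh reductase. If all four stay low, swap the b5 and then the P450.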